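A millisecond flicker from fluorescent receptors at a cell's surface is easily dismissed as the tag blinking. It can actually come from receptors moving inside the cell, because the microscope's focus is far deeper than the membrane. Any instrument that samples two adjoining places at once invites you to put all the signal in one.

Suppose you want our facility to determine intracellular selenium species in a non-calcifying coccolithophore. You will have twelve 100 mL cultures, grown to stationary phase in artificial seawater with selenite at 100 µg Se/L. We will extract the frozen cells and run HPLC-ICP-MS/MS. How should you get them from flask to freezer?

Our extraction is as undiscriminating as that deep focus, although here the unwanted signal comes from outside. Selenite in trapped medium and on cell surfaces will be reported as internal, shrinking the organic share. Just 10 µL of your medium holds 1 ng of selenium, and your cells may hold only 20 ng.

A microscopist can separate the pools by how fast they move. We cannot tell them apart once mixed, so you must do it at harvest. Plain saline leaves bound selenite behind. Adding phosphate removes more and keeps organic selenium largely intact.

Avoid filters, and pellet at 5,700 × g for 20 minutes at 4 °C. Wash three times in ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, spinning at 3,800 × g for 10 minutes. Freeze immediately in liquid nitrogen. Send pilot pellets washed once, twice and three times, so that we can check their extracts for a selenite plateau and steady organic peaks.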